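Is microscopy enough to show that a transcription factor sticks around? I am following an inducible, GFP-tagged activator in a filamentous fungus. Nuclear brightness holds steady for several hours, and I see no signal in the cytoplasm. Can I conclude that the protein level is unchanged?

No. The factor can be degraded while its GFP keeps fluorescing, and in some fungi the freed tag appears to stay nuclear. Freeze samples whenever you image, extract cold with protease inhibitors, and run an equally loaded anti-GFP Western blot that resolves the fusion from free GFP, about 27 kDa. Divide the full-length signal by all GFP-specific signal. If this fraction stays high, brightness is a reasonable proxy. If it falls, measure abundance from the loading-normalized full-length band. Without that blot, report persistent fluorescence and say the factor itself could have declined.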